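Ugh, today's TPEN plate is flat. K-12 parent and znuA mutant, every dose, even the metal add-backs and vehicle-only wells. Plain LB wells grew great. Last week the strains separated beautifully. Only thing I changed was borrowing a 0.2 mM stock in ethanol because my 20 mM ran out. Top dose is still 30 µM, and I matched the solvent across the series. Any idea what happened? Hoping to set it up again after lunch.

It's almost certainly the ethanol. Reaching 30 µM from a 0.2 mM stock takes 15% of the well volume, compared with 0.15% from your 20 mM stock. Because you matched solvent across the series, every treated well got 15% ethanol, which stops E. coli growing. That explains the flat vehicle and add-back wells alongside healthy plain LB.

For this afternoon, make fresh 20 mM TPEN, which is 8.5 mg/mL in ethanol. Add 1.5 µL per mL of LB for the top dose, then dilute that in LB containing 0.15% ethanol to keep the solvent matched. A borrowed stock of at least 3 mM would also do, keeping ethanol at 1% or less.

If the dilute stock is all there is, dry 1 mL in a SpeedVac or under nitrogen and redissolve it in 40 µL of ethanol for a nominal 5 mM. That gives about 6.7 mL of top-dose medium at 0.6% ethanol, though recovery may be incomplete, so compare the response with last week's.

Inoculate from your starter cultures or the healthy LB wells, and keep both plain LB and vehicle controls. They should track together within two or three hours, so you'll know before going home whether it's fixed.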